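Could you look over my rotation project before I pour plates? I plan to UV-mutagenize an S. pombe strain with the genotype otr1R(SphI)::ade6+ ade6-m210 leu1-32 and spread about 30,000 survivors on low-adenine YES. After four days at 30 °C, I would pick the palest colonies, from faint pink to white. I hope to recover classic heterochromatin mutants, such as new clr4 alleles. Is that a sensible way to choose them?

Yes, that rule suits your strain. Picking only the palest colonies causes trouble when the endogenous gene carries the deletion ade6-DN/N, because cells without H3K9 methylation then stay visibly pink and get passed over. Your genotype lists the missense allele ade6-m210. With that allele and your growth conditions, the classic mutants are faint pink to nearly white, just the range you intend to collect.

Pour and incubate the plates as you describe. Exact shades vary from lab to lab, so include one plate with the parent, a clr4∆ reporter strain carrying ade6-m210, and a native ade6+ strain, and look at it as you begin picking.

Restreak your picks beside those strains, then confirm increased reporter RNA by RT-qPCR, since a colony can also turn white by failing to make pigment. Don't treat small color differences among the hits as a measure of heterochromatin loss. To find those that behave like clr4∆, look for raised tlh transcripts and background H3K9me2 at both dg and tlh.

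Go ahead and pick the palest colonies.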